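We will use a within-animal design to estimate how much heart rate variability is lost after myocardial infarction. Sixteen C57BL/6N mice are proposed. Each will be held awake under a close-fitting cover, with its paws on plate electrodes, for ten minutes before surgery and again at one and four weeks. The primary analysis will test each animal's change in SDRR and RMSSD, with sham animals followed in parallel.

The cover restrains the mice, and restrained C57BL/6 have little variability left for infarction to remove. Pairing cannot restore that missing range. We will therefore substitute C57BL/6 × 129 F1 animals, whose roughly three- to fourfold higher starting values permit declines of around 60–80%. About 32 will undergo infarction to yield sixteen complete series, since half may die. This advantage is not consistent across laboratories, so enrolment will wait until baseline recordings of both backgrounds on our plates confirm a severalfold difference.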